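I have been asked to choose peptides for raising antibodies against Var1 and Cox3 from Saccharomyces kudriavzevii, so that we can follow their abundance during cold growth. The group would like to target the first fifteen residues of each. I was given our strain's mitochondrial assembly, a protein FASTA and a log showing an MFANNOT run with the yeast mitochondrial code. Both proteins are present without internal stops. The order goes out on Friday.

What catches my eye is the code in that log, given that we want N-terminal peptides. With table 3, MFANNOT may open a gene at an AUA in the AT-rich DNA preceding its real AUG. The resulting extension could cover a few to a few dozen residues. That range is only a rough expectation, but it means an entire peptide could correspond to something the cell never makes. The absence of stops is no reassurance, because such extensions are in frame.

Before choosing anything, I will rerun the assembly with `-g 4` and see whether either start moves. I cannot order from that run's proteins either, since any CUN would appear as leucine instead of threonine and any AUA as isoleucine instead of methionine. I need to extract the coding sequences at the new coordinates and translate them myself under table 3.

Then I will confirm both AUG starts and align the N-termini with curated S. cerevisiae proteins. I will pick the fifteen residues only after resolving any overhang.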